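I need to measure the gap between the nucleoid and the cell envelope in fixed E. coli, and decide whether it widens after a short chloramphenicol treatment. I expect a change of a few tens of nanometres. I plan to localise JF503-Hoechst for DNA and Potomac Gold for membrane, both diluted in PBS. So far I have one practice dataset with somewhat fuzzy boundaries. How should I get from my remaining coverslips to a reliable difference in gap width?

The usual first move is to trace both boundaries in the PBS images and average over many cells. However, localisation error spreads each boundary, and averaging cannot remove the resulting bias in a thresholded edge. Collect more photons first.

Both of your probes are brighter in Tris with cysteamine (MEA). Error scales roughly as 1/√N for N photons, so the approximate doubling expected for JF503-Hoechst should cut its error by about a third. Its binding times change little, so you need not avoid the thiol for fear of dark states.

1. Treat both groups with 0.5% Triton X-100 for the same time, between 45 and 60 minutes. Wash, and verify that the membrane outline remains usable.
2. Make up 100 mM Tris, 100 mM MEA and 10 mM NaCl just before imaging. Adjust to pH 8.0 once the MEA is in, and add no scavenger.
3. Titrate JF503-Hoechst upwards from 400 pM to at most 800 pM, keeping spots isolated. Titrate the membrane probe separately.
4. Acquire 10,000–15,000 DNA frames of 20–30 ms in HILO at 1–5 kW/cm², followed by the membrane channel.
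5. On a test field, run PBS and the new buffer under matching settings, separated by at least three washes. Compare photons per frame and nearest-neighbour (NeNA) precision before any merging. The benefit is known only for the full recipe in fixed E. coli, and its mechanism is unproven.
6. Look for shortened events, which could mean induced blinking, and for a falling localisation rate. If neither appears, merge consecutive localisations.
7. Correct drift and register the colours with multicolour beads.
8. Measure each cell's gap with one fixed edge rule, and compare the groups across independent cultures. Report precision and registration error alongside the difference.

Use the same buffer for both groups, or unequal blur could pass for a drug effect.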